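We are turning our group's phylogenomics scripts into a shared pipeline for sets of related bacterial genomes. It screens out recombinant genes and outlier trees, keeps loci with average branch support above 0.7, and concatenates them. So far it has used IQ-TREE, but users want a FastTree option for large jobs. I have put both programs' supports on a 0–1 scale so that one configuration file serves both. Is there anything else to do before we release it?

Make IQ-TREE in fast mode the default, and do not let the FastTree option inherit its cutoff. Rescaling aligns the ranges, but FastTree's SH-like supports remain much higher than SH-aLRT supports for the same loci. A user who changes programs could go from keeping around half the loci to keeping nine in ten or more, while believing the selection was equally strict.

For the default, launch one job per core with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Define the score as the mean of every internal support, without dropping zeros, divided by 100.

For the alternative, call `FastTree -nt -gtr -gamma` in double precision and require a calibration step. Have it process about 50 representative loci with both programs, then choose the FastTree cutoff giving the fewest disagreements with IQ-TREE about what to keep. This is sensible but unproven, so check it on held-out loci and fall back to IQ-TREE when the rankings diverge. Repeat it for proteins or deeper divergences, where the offset may differ.

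Log the program, model, cutoff and retained fraction, and warn users whenever nearly everything passes.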